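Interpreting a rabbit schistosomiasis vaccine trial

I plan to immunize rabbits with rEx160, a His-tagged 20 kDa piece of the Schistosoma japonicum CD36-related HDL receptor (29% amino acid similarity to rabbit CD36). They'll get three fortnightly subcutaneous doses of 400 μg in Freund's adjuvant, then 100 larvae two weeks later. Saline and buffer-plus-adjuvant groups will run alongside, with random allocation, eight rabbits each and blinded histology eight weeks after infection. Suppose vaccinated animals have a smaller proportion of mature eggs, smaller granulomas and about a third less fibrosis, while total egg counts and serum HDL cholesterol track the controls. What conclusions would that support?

I first want to know whether egg staging and granuloma measurements, largely worked out in mice, transfer to rabbits. They need a permissive host in which eggs mature and provoke fibrosis, and rabbits provide that for S. japonicum. Laying starts at around four weeks and eggs mature in roughly ten days, so week eight should offer both immature and mature eggs, with early fibrosis. Since mature eggs secrete the antigens that drive granulomas, fewer mature eggs and milder lesions fit together well.

Could the antibodies instead be acting on the rabbit's own CD36 or its related liver HDL receptor, SR-BI? At 29% similarity to CD36, extensive sharing of epitopes is unlikely, although one local match is possible. Substantial blockade of hepatic HDL uptake should raise serum HDL cholesterol, which has not moved. A direct effect on host scarring would also not readily explain why the eggs are less mature. I therefore give this little weight.

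I also wonder about Freund's adjuvant, which can shift the immune balance that governs granulomas and fibrosis. That effect could be large enough to matter, but the buffer-plus-adjuvant group measures it directly. As long as the reductions hold against that group, adjuvant alone does not explain them.

I would conclude that rEx160 vaccination impairs or delays egg maturation and reduces early liver pathology, including about a third less fibrosis, without detectably reducing egg burden. That supports it as a candidate vaccine against disease in this model, though it gives no evidence of protection against infection. The pattern is consistent with antibodies restricting the parasite's use of HDL, and unchanged serum HDL is no objection, because the parasites draw on little of the host's pool. Demonstrating that mechanism would take a lipid uptake assay with immune IgG, while lasting benefit and reduced transmission remain untested.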